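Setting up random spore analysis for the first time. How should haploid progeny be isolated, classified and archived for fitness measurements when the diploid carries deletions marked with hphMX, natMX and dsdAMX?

I'd isolate spores without selection, score the markers afterward, and freeze several independent isolates of every genotype. Three unlinked deletions give eight classes, so 192 colonies should yield about 24 of each before losses.

Sporulate in 1% potassium acetate, supplemented for any auxotrophies, at 25°C for five to seven days, ideally reaching over 50% asci. Digest about 1 mL of culture, washed and resuspended in water, with 0.5 mg/mL Zymolyase 100T at 30°C for one to two hours, until vegetative cells lyse and asci open. Wash, resuspend in 100 µL water and vortex for two minutes in a polypropylene tube. Spores stick to the wall, so rinse away the remaining cells, then recover the spores by sonicating in 0.01% NP-40. Check that they're single, since clumps give mixed colonies and diploids.

Plate about 150 per YPD plate and pick after three days, including small colonies so you don't lose sick genotypes. Restreak, then array in 96-well plates with parents and blanks.

Score on YPD with 300 µg/mL hygromycin, YPD with 100 µg/mL clonNAT, and ammonium-free minimal medium with about 2 g/L D-serine as the nitrogen source, plus required supplements. Test mating against both testers or use MAT PCR. Surviving diploids carry all three markers and masquerade as triple mutants. Each marker should segregate about 1:1, and YP glycerol will identify petites.

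D-serine is the least reliable, possibly through background growth or weak growth of true carriers, so use dilute inocula and treat those calls as provisional even if the parents and ratios look right. Type that locus by colony PCR in every isolate you keep, whether it grew or not. Use a flanking primer plus one in the cassette and one in the native gene, giving a different product size for each allele. Spot-check the antibiotic loci in about 30 isolates.

Freeze promptly in 15% glycerol at -80°C, as a master and a working copy, before suppressors accumulate. Keep at least six isolates per genotype, balanced for mating type, with positions randomized. Use wild-type segregants as your reference and measure fitness without drugs.

If sporulation is poor or a class is scarce, dissect tetrads, which also reveals lethality. If your diploid carries SGA reporters, haploid selection is easier for large numbers.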